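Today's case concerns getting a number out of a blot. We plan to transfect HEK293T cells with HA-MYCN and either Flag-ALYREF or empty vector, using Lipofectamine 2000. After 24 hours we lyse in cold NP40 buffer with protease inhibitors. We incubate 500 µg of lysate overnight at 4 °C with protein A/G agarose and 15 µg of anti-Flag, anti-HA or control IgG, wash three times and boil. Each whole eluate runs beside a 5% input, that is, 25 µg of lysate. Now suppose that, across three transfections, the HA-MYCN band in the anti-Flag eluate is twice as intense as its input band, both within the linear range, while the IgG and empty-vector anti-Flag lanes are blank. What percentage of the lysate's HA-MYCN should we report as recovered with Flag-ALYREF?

Your calculation assumes that a molecule of HA-MYCN gives the same signal in the eluate as in the input. The protein, tag, membrane and exposure are shared, so the question is what else differs between the lanes.

The main difference is the 15 µg of antibody in the eluate. Its heavy chain runs at about 50 to 55 kDa, near HA-MYCN at roughly 60 to 65 kDa, and could add signal. However, the empty-vector anti-Flag lane contains the same antibody and is blank, which excludes that and appreciable nonspecific binding. Heavy chain could also crowd the band or impair its transfer, but a large loss would require substantial overlap, which is unlikely with a resolved, undistorted band.

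The eluate has also undergone overnight incubation and three washes. Those losses do not cancel against the input, but they are properly part of a recovery figure. They would matter if you claimed to measure the fraction bound inside cells. Likewise, tagging and overexpression could encourage an association that is weaker or absent in neuroblastoma cells, but that limits the biological interpretation without changing how much you recovered from this lysate.

You should report about 10%. The input represents 25 of 500 µg, or 5%, and the whole eluate gives twice that signal, with no background to subtract. I would write that approximately 10% of input HA-MYCN co-immunoprecipitated with Flag-ALYREF from transfected HEK293T lysates.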